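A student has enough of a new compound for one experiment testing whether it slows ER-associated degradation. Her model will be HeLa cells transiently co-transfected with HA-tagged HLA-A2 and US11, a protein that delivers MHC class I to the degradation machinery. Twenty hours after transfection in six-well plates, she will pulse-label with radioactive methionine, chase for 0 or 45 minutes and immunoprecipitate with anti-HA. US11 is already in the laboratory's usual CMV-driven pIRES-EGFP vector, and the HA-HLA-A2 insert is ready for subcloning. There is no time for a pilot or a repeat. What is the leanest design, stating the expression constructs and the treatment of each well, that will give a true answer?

Think about what happens to one newly labelled HLA-A2 chain. It enters the ER, meets US11, is pulled into the cytosol and is destroyed. A chain that finds no free US11, or finds the downstream machinery occupied, can instead fold and survive. Anti-HA collects that survivor regardless of what the compound does.

This makes the remaining subcloning important. The convenient choice is the same CMV vector, but transfected cells carry many plasmid copies and could make HLA-A2 faster than they can dispose of it. The vehicle band would then barely fade in 45 minutes, leaving an inhibitor nothing to rescue. Using less DNA helps only partly, since each copy still drives strong expression. A weaker promoter lowers production per copy, and radioactive labelling should still detect it. Mixing the plasmids before adding transfection reagent means few cells receive substrate alone.

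Next comes the pulse. US11 works within minutes, so some chains vanish before time zero. The pulse should therefore be short, with compound already present. Each treatment needs its own zero, since the compound might alter synthesis. Chains stranded in the cytosol still count if she uses whole-cell detergent lysate and includes the smaller, deglycosylated band.

A pair without US11 earns its place by identifying the band and showing that loss requires US11. A proteasome inhibitor pair can go, because loss in vehicle already shows there is degradation to inhibit.

Clone HA-HLA-A2 behind a weaker promoter, PGK, and keep US11 in CMV-pIRES-EGFP. Saturation is unproven, but likely enough to design against. Transfect six wells with HA-HLA-A2: two with empty vector receiving vehicle, two with US11 receiving vehicle, and two with US11 receiving compound. Treat from methionine starvation onwards, pulse for ten minutes, harvest one of each pair at 0 and 45 minutes, and compare fractions remaining.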